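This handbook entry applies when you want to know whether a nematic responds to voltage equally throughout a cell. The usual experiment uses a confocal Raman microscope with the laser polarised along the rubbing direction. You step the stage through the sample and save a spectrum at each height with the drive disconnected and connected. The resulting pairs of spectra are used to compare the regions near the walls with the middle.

A confocal peak's intensity depends on the focal volume as well as on molecular orientation, and switching alters both by way of the director and its refractive index. Depth trends in raw ratios can therefore be largely optical.

1. Choose a polarisation-insensitive band of the nematic itself, because it shares the sampled volume. In 5CB, pair 625 cm⁻¹ (N) with the sensitive 1605 cm⁻¹ band (S).
2. Rotate the polarisation on an aligned, untwisted cell. N must stay level while S oscillates, since an orientation-dependent reference spoils the correction.
3. Use a thin coverslip and a small pinhole, because later arithmetic cannot separate blurred layers.
4. Form S/N for every spectrum and calculate R = (S_off/N_off)/(S_on/N_on). This is the essential step, as it removes the optical factor N_off/N_on. That factor varies between cells, so measure your own.
5. Compare R across depths with the noise in N included. Differences that disappear were optical, although matching values cannot exclude a thin anchored layer.
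6. If you have no valid reference, state that unequal reorientation has not been established.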